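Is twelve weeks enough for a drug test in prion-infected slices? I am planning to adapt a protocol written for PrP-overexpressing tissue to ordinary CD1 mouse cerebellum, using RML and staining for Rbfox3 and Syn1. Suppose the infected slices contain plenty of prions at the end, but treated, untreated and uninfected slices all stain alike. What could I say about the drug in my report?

You could safely write, "Infection had caused no detectable marker loss by day 84, so neuroprotection could not be assessed." Calling the drug ineffective would go too far, as would calling it protective because the treated slices look normal.

Your borrowed endpoint is about two months early. In CD1 cerebellar slices, RML levels off near day 77, but those markers drop detectably only around day 140. You may add that the delay is likely to reflect replication at the live-mouse rate, with degeneration weeks behind the plateau. Writing that your experiment demonstrates this would overstate it.

To get an answer about the drug, first pilot two preparations at your own titrated dose. Include untreated infected slices, age-matched slices given uninfected homogenate, and infected slices given a known anti-prion compound. Measure stained area in the granule layer on days 84, 112, 140 and 168, saving most replicates for the last two. Budget 24 weeks, and if the pilot shows both loss and rescue at days 140–168, test your drug there with day 168 as the main endpoint.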